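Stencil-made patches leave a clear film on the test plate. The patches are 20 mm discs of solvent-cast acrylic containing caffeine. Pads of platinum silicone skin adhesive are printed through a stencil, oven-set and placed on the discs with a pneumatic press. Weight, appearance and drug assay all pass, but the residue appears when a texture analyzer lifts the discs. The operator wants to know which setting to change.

The likely cause is assembly order, since silicone that has already set anchors poorly to acrylic. Print the liquid straight onto the discs and cure it there, trying 80 °C for 20 minutes. Beforehand, dry the discs to below 1% residual solvent so that the silicone can cure fully. Choose a stencil that deposits 15–20 mg/cm², because 10 leaves little margin. Repeat the lift test, and investigate drying, thickness and cure if residue persists. These settings come from another formulation, so also confirm caffeine content and release after heating.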